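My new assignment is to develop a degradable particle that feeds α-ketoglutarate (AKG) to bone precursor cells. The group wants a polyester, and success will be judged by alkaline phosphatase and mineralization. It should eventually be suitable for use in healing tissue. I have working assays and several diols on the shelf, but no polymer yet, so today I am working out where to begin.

I should start with 1,8-octanediol and judge any alternative by how the target cells tolerate it. My instinct was to reach for 1,10-decanediol, since a greasier polymer ought to last longer. But the cells take up these particles, and every AKG arrives with a molecule of diol. Those two extra carbons can flip the outcome to poorer differentiation and stronger macrophage inflammation.

The synthesis needs only equal masses of AKG and octanediol, held molten and stirred at 120 °C under vacuum for 36 hours. After that, my best refinements are shrinking the particles by sonication and building in some PEG. They may help by speeding AKG release, though I would have to measure that.

I must test the finished particles as well as the monomer. A harmless diol concentration in the medium could mislead me if uptake concentrates it inside cells. Nor can I assume that a ranking of two diols holds for every cell type. I will proceed only if both bone markers exceed untreated, diol-only and size-matched PLGA controls, and macrophage cytokines stay near control levels with and without lipopolysaccharide.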